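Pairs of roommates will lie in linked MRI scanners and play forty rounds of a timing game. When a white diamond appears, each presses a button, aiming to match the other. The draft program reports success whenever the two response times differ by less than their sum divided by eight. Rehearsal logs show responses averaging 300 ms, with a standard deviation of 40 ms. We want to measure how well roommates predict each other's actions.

An average of 300 ms is about the time needed simply to react to the diamond. Consider, then, what two players would score if they ignored each other.

Suppose their response times (RTs) are independent and roughly normal. Their difference has mean zero and standard deviation √2 × 40, or about 57 ms. The margin is about (300 + 300)/8 = 75 ms, or 1.3 standard deviations. They therefore win roughly four rounds in five with no prediction at all.

We need a margin that shrinks for fast presses and rejoins the original without a noticeable jump. Measure each RT in seconds from cue onset. Define A = (exp(RT) − 1)/2.5 below 1.6 s, and A = RT otherwise. The constants are chosen for smoothness, with the curve reaching 1.58 at the breakpoint.

Award a win when |RT1 − RT2| < (A1 + A2)/8. The left side must use raw times, because compressing both sides would undo the penalty. At 0.3 s, A is 0.14 and the margin is 35 ms. Our independent players now win a little under half their rounds, so the shortcut is weakened but survives.

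For behavior to change, players need a warning and time to act on it. Ask them to press together and consider their speed before each round, and explain that fast responding makes the task harder. Reveal neither formula nor breakpoint. Allow 5 s of planning and a 6 s timeout, and penalize premature and missing presses.

This calculation cannot guarantee how people will play, and the evidence is thin and mixed across labs. Pilot with some pairs racing and others coordinating. If racing wins as often, narrow the fast margins further, keeping the curve nearly continuous. Because slow presses still earn wide margins, inspect RT distributions and raw gaps too. Finally, rescore players who never played together, whom real partners should beat.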